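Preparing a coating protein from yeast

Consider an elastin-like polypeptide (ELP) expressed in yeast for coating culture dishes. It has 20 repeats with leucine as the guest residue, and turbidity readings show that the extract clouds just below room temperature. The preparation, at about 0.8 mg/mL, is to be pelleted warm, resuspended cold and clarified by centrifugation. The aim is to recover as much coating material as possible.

Cooling alone may fail, because short, hydrophobic ELPs can remain aggregated far below their assembly temperature even when longer versions dissolve. Clarification then removes the product. For this construct, the risk is greatest above roughly 0.4 mg/mL.

Warm only until the protein aggregates, centrifuge promptly and chill the pellet at once. Resuspend in ice-cold buffer, preferably over 2.5 mL per milligram, and bath sonicate on ice for an initial 30 minutes before the cold spin. Findings differ between laboratories, so first spin a small portion and compare its supernatant and pellet on a gel.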